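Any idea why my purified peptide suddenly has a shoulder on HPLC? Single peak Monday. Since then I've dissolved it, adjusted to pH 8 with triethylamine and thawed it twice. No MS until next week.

My best bet is a small chemical change at pH 8, and the sequence will tell you which. A free cysteine makes disulfide formation the favourite. Otherwise, suspect asparagine deamidation, especially next to glycine, which often gives a close shoulder. Methionine oxidation usually elutes earlier. Even fresh triethylamine can contain acetaldehyde that modifies the N-terminus, though a pH adjustment may supply too little to matter. Two thaws alone are less likely to be the cause.

First rule out the chromatography, since a basic sample or strong solvent can distort a peak. Acidify a portion, dilute it in starting mobile phase and inject a fifth as much, alongside freshly dissolved original powder. If the shoulder disappears, it was the injection conditions. If both have it, flush or swap the column. If only the treated sample has it, the peptide has changed.

If there is cysteine, treat a portion with 5 to 10 mM TCEP for 30 minutes and rerun it. Losing the shoulder points to a disulfide. The other changes generally mean repurifying on a shallower gradient or using fresh powder.

Meanwhile, bring the stock to pH 4 to 5 if it stays soluble, and freeze single-use aliquots. Collect the shoulder for next week's MS, and look for +0.984 (deamidation), +16 (oxidation), +26 (acetaldehyde), and either a loss of 2 or a dimer (disulfide). If it is +26, switch base, or trap the aldehyde by adding 7 to 9 mol% n-propylamine to the triethylamine 20 minutes before use at room temperature. Skip the propylamine if you plan amine-reactive labelling, since it competes.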